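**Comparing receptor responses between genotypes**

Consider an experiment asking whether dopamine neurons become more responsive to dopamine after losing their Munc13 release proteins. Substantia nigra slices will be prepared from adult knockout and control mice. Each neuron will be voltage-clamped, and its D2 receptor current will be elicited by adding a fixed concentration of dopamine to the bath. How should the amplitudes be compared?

Extra care is needed when electrically evoked currents are used to quantify surviving release. In nigral slices from these knockouts, an α2 adrenergic agonist reversibly suppresses about half of such a current, compared with a sixth in controls.

Here the perfusion supplies the dopamine, so the response does not depend on evoked release from any cell. The conventional comparison is therefore correct. Average the cells within each mouse, divide the knockout mean by the control mean, and report that ratio with a confidence interval obtained by resampling mice.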